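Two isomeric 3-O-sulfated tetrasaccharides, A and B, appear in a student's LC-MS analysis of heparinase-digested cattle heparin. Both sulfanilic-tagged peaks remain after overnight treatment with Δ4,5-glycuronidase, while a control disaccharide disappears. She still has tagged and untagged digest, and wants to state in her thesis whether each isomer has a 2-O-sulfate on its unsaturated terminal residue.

Test both isomers with Δ4,5 2-O-sulfatase and check their untagged ultraviolet spectra before assigning either.

Question 1. Why is her existing result insufficient?

Answer. Glycuronidase commonly spares 3-O-sulfated tetrasaccharides that have a free terminal 2-OH, probably in part because it prefers neighboring 6-O-sulfation. Her control proves only that the enzyme was active, so A and B remain unassigned.

Question 2. How does she obtain direct evidence?

Answer. She dilutes 100 µL of tagged digest three- to fivefold into 5 mM sodium phosphate, pH 7.0, and lets 20 milliunits of sulfatase act alone at room temperature for 24 hours. Relative to untreated digest, a 2-O-sulfated isomer declines while a species 79.96 Da lighter increases at another retention time. Matching those changes links each isomer to its product. An unaffected isomer probably lacks the group.

Question 3. What makes the conclusion firm?

Answer. The spectra must agree. Measured identically alongside references of both types, an untagged compound with the terminal sulfate peaks about 2 nm below the usual maximum near 232 nm. Conflicting results remain tentative.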